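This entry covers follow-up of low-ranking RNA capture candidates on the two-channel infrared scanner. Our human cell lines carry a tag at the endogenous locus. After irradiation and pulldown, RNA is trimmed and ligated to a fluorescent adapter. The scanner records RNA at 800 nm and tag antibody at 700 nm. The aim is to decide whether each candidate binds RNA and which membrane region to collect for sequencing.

1. Load inputs and pulldowns washed in 1 M NaCl from tagged cells with and without UV, parental cells and a known binder. These reveal background and confirm that labeling worked. Include a sample without adapter, because ligation itself slows the complex.

2. Scan whole lanes, then probe the same membrane and scan the tag at both low and high sensitivity. A box at the predicted mass can miss binding concentrated in a rare form.

3. Compare every RNA band with every tag band, allowing for the adapter shift. Require both to be missing from parental cells. An unexpected size alone does not identify a contaminant, although unmatched RNA signal may come from a partner.

4. Examine the unirradiated lane. If the unusual tag band persists there, crosslinked RNA did not create it. If it needs UV, titrate RNase and consider an RNA adduct or crosslinked partner.

5. Exclude cleavage in the extract, above all for bands below full length. Presence without UV does not demonstrate presence in cells, and fragments can carry most of the signal. Look for growth during lysate incubation, suppression by protease inhibitors or loss when the tag is moved to the other terminus.

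6. Calculate background-subtracted 800 nm signal over the corresponding unsaturated 700 nm signal for each species. Using total protein understates a form of fractional abundance f by a factor of 1/f. Estimate cellular abundance from the input, since pulldown can favor one form.

7. Treat dark bands as unresolved. Fluorescence depends on crosslinking and ligation efficiency, so the main species may still bind.

8. Repeat under any condition known to increase capture. The minor form and its RNA signal should increase together.

9. Report a subpopulation and collect its region only when UV-dependent, tag-dependent signal matches it and step 5 is satisfied. Precedent is limited, and gels cannot separate the possibilities of modification, isoform and stable complex, so follow up with denaturing repurification and mass spectrometry.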